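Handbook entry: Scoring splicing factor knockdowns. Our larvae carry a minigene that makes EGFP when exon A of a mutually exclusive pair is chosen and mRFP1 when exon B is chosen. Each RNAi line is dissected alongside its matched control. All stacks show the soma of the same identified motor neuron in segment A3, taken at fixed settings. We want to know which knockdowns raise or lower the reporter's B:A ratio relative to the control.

1. Check where each measurement was taken. Motor terminals can favor the dominant exon more strongly than somata, even with soluble fluorophores. Comparing those compartments calls for a color-swapped construct and separate calibrations. Here every value comes from the same kind of soma, so the ordinary comparison is right.
2. Outline the soma and subtract local background from each channel, because an offset distorts the dimmer signal most. Avoid saturated pixels and mRFP1 aggregates, which misrepresent the soluble signal.
3. Divide red by green for each cell, then average the log2 ratios within each larva. Cells from one animal are not independent replicates.
4. Subtract the control mean from the knockdown mean. The groups share a construct, compartment and settings, so the relative detection efficiency of the two colors cancels.
5. Use two-sided tests, since a knockdown could favor either exon, and correct for the number of lines screened.
6. Report each result as a fold change in the somatic reporter ratio, which is the quantity the screen set out to compare.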